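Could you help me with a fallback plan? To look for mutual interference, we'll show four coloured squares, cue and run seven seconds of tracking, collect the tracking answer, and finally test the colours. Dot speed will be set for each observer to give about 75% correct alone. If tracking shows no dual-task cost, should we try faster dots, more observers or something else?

Most people would worry that an earlier answer contaminates the tracking score, but you collect that score first.

Look instead at the unequal spans of your tasks. Where one job is inserted into the middle of another, a person can shelter one at the other's expense. Measuring the sheltered job more precisely won't reveal a loss that has gone elsewhere.

Your colours must outlast the entire animation, and in this arrangement it is usually memory that pays, probably because observers put tracking first. Faster dots or more people would leave that imbalance in place, and might only strengthen a false impression of independence.

Change the timing next, since nesting can conceal a tracking cost even in calibrated observers. Ring the targets while the colours are on screen, allowing about 1.2 seconds for both. Leave white placeholders during the motion. At the end, put up the dot probe and colour probe simultaneously, and only afterwards tell the observer which one to answer, picking randomly. Recalibrate on these displays, use them for your baselines too, and check each observer for a cost in both tasks.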